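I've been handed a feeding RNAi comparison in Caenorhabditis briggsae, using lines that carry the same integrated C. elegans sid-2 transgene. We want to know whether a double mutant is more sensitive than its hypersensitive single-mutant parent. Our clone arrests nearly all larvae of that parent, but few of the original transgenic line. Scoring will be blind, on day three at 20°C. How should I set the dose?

This species normally takes up ingested RNA poorly, but the shared transgene deals with that. What needs thought is bringing a response off its ceiling without knowing how much excess dose there is. Counts of a yes-or-no outcome conceal that excess, since an animal just over the line scores the same as one far beyond it.

A clone that barely touches the original line may have little to spare in the mutant. If I start by halving it, both single and double might grow normally, and I'd miss any enhancement.

The warning comes from C. elegans, where two parts cel-1 culture to one part vector can reduce almost total lin-35 arrest to roughly 5%, probably because knockdown slips below a threshold. That is slender evidence from another species, so I need to locate our own transition.

I'll match RNAi and vector cultures for density and try 100%, 85%, 75%, 67% and 50% RNAi on the single mutant. Lower doses can wait unless arrest remains high at 50%. The strongest mixture leaving 5–20% arrest will do, since the double only needs room to score higher. Then the double and both singles go on one batch, each with vector-only controls.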